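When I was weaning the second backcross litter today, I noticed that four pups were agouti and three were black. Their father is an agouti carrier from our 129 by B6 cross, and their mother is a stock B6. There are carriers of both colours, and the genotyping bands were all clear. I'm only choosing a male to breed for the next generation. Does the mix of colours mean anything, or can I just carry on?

You can carry on, because that's the expected result. The father has one dominant agouti allele from 129 and one nonagouti allele from B6, so about half his pups with a B6 female should be agouti.

Choose a healthy carrier male, preferably black, since he has already lost the 129 agouti allele and will give only black pups with B6 females. Colour reports only on that region of chromosome 2, so an agouti carrier is fine too if he's your best male.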